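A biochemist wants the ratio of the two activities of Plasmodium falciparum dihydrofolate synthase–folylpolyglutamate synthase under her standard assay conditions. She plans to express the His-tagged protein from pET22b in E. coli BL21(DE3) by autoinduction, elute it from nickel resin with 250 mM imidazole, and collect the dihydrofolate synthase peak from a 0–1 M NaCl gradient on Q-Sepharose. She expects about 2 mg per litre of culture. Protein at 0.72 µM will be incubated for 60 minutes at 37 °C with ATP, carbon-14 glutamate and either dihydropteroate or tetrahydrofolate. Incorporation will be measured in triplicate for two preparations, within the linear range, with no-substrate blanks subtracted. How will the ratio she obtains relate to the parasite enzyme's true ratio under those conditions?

Both activities are measured with the same protein and labelled glutamate, so errors in protein concentration, active fraction and label specific activity cancel in the ratio. Working in the linear range with blanks subtracted makes each signal proportional to its rate.

E. coli has its own bifunctional enzyme, FolC, whose activity the blanks would not remove. Could enough survive purification to matter? FolC is a low-abundance protein, amounting to roughly a few tenths of a milligram per litre of dense culture. It has no His tag and is not a usual nickel-binding contaminant. If washing the nickel resin removes about 99% and Q-Sepharose removes most of the remainder, less than a microgram would accompany 2 mg of parasite protein. On that rough estimate, FolC makes up a few parts in ten thousand at most, and would need to be hundreds of times faster to shift the ratio appreciably. A meaningful contribution is therefore unlikely.

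Her ratio should match the parasite enzyme's true ratio under those assay conditions, within the scatter of the replicates and the two preparations.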